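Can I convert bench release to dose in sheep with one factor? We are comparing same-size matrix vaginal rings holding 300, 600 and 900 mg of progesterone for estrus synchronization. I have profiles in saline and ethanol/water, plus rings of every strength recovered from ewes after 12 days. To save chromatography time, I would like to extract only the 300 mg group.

You have a poorly soluble steroid sitting in very little fluid. If that fluid saturates, stronger rings deliver no more, although ethanol/water still separates them. One factor would hide that plateau. Take coinciding saline profiles as a warning, and extract all three groups. Subtract residual drug from loading, then find a separate γ per strength such that dividing its fitted ethanol/water rate constants by (1 + γ) reproduces the 12-day loss. Similar losses from drug-rich rings indicate a ceiling. Saturation is inferred from limited human evidence, so let your ewes establish the threshold.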